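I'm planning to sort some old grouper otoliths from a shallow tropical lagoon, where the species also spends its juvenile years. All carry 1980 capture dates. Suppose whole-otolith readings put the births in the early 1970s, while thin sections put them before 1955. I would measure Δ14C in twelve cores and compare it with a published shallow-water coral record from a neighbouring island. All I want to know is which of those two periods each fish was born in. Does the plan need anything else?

Your plan is sufficient. A borrowed coral causes trouble when you read a birth year from the slow decline after the bomb peak. On that stretch, a reference lying a few per mil above local fish makes them seem a year or two too young, and you would need local known-age otoliths to measure the gap.

Your candidate dates, however, fall before the bomb rise and near its peak. In shallow tropical water those periods differ by more than 100‰. A discrepancy of a few per mil cannot move a fish from one group to the other.

Mill each core carefully, keeping out later growth, which would add bomb carbon to an older centre. Submit the powder with the laboratory's usual standards and blanks, and compare each result with the coral's pre-bomb and peak levels. A pre-bomb value favours the section reading and rules out the whole-otolith age. A value near the peak favours the whole-otolith reading.

Go ahead with the published coral and spend your budget on the twelve cores.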